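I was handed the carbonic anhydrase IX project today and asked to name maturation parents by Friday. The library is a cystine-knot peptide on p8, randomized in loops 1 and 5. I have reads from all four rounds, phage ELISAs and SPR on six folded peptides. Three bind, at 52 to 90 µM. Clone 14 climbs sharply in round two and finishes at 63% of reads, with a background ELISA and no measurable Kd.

Ranking by Kd is tempting, but what would a slightly weaker binder look like? My best hits are barely measurable, so it could fail both assays while avidity carried it through panning. That describes clone 14, and a weaker start needn't mean a worse finish. I'll nominate it alongside the 52 µM hit, marked as enriched, unconfirmed and provisional.

It could still be a fast grower, and the precedent is slim, so I need checks that work without a Kd. I'll titrate its phage and try blocking with the confirmed peptide. Blocking would suggest overlap, though failure wouldn't exclude binding elsewhere.

I'll also put NNK at every non-cysteine position, one at a time, and pan the pool twice. From each residue's frequency before (F0) and after (F1), I'll score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Conservation might only reflect folding, so I need a target-free arm. Matching recovery and preferences there would end its candidacy.

If it survives, I'll freeze loops 1 and 5 and fully randomize the others separately, still on p8. Going monovalent now could lose it, so p3 waits for improved descendants.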